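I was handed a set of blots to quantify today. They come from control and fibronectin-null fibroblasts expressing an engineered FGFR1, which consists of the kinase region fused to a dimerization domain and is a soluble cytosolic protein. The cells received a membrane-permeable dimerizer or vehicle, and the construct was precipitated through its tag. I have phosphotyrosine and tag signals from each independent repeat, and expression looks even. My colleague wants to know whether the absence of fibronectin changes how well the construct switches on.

My first decision is the denominator, which should represent the molecules the stimulus could reach. If this were native FGFR1 responding to FGF in the medium, I would want surface labeling from untreated sister dishes. Matrix loss can alter how much receptor is exposed without altering the total, and a whole-cell ratio would then blend access with activation.

But this construct sits in the cytosol, and the dimerizer crosses membranes to get there. There is no exposed pool to distinguish from a sheltered one. The tag pulldown samples the same population the compound acts on, so ordinary phospho/total is the right measure. Dividing by a surface signal would just mean dividing by background.

I'll check that no bands are saturated, divide phosphotyrosine by tag for every lane, and take away the corresponding vehicle value. Then I'll calculate null over control for each repeat and plot those values with their mean and spread. My summary will say that the answer concerns dimerizer-driven activation of this construct, since we haven't tested the native receptor.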